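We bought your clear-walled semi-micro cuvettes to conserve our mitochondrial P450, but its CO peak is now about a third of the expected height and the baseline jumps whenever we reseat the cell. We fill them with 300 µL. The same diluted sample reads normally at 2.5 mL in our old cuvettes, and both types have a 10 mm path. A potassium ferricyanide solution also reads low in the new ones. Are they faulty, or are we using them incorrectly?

The cuvettes are probably fine, and 300 µL is most likely too little to cover the light beam. In a typical semi-micro cell with a 4 mm wide chamber, that gives only about 7.5 mm of liquid, while instrument beams are commonly centered 8.5 or 15 mm above the base. Light passing through or above the meniscus lowers the reading and makes it sensitive to positioning. Your low ferricyanide result confirms that the problem is optical and your protein is not to blame.

The clear walls may also contribute. If the beam is wider than the chamber, some light travels through the side walls and bypasses the sample, which produces the same symptoms.

To tell these apart, read one ferricyanide solution at 420 nm in your old cuvette, aiming for an absorbance near 0.5. Then read it in a new one at 300, 500, 750, 1,000 and, if it fits, 1,400 µL, blanking at each volume. If the reading climbs to match the old cell, fill height was the cause, and you can use the lowest matching volume plus about 100 µL. If it levels off too low or still jumps on reseating, light is getting around the sides. In that case you need black-walled, self-masking cells or an aperture narrower than the chamber. Check also that the cell sits snugly, with the beam along the 10 mm direction.

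To work at 300 µL or less, the best choice is a black-walled microcuvette whose window height matches your instrument's beam height, often listed in the manual as the Z dimension. If height is the only problem, a suitable riser may let you use less in the cells you have.

For the CO measurement, leave the cell seated between baseline and scan where you safely can, and bubble gently, since foaming can drop a small sample below the beam. Please repeat any concentrations measured at 300 µL, as the error is too variable to correct afterward.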